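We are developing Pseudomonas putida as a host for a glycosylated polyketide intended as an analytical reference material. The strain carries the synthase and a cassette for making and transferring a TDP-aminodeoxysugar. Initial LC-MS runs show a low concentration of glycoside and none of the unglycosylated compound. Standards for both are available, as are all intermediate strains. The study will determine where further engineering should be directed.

**Planned analysis.** Percent conversion will not guide this decision, because a sugar cassette can suppress polyketide production while leaving conversion complete. Our primary measure will be molar glycoside plus aglycone, divided by molar aglycone from a matched cassette-free strain, using triplicate cultures.

A ratio far below one will prompt deletion of dispensable host pathways that consume the TDP-sugar precursor. A ratio near one will favour synthase work. Such deletions can lift E. coli macrolide titres more than tenfold, but that may not hold in Pseudomonas, so each mutant's glycoside titre will be checked against its parent's.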